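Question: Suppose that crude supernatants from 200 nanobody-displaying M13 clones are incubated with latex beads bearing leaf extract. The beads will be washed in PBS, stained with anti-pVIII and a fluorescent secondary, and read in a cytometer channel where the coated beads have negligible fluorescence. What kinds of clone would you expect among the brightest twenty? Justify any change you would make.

Model answer: Leaf pigments are the obvious concern, but the beads are dark in the chosen channel.

However, the samples are being ranked without knowing how much each contains, by staining a part common to all. Since accidental sticking increases with concentration, such rankings reward quantity as well as recognition. Here the common part is the phage coat, so the top twenty may include high-yielding nonbinders that displace useful clones.

With scFv-phage on extract-coated magnetic beads, adding anti-pVIII before any wash can lower and flatten background while still revealing binders. Unbound phage probably take up the surplus antibody. For nanobodies on latex, both the problem and the benefit are suspicions that need testing.

I would prepare phage lacking a nanobody at 10^8, 10^9 and 10^10/mL. One set would be washed first, while the other would receive 1 µg/mL anti-pVIII directly, for an hour, and be washed afterwards. I would screen without the early wash if its background proved flatter and less variable and a known binder still stood out.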